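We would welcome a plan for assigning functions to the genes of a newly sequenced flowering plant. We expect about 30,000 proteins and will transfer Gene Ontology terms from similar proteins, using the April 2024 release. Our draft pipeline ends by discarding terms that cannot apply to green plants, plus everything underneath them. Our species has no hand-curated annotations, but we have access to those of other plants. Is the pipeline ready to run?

The final step needs preparation. With that release, it throws away some functions curators have assigned to plants, such as epidermal cell fate specification in Arabidopsis roots. Correct transfers of those terms would vanish too.

1. Save the full discard list twice, including and excluding "regulates" links. Following them additionally removes a curated rice annotation, regulation of vasculature development.
2. Intersect both lists with hand-curated annotations across green plants.
3. Read the evidence for each match. Reassign it if a plant term fits, protect the term if the biology holds, or remove the annotation if it lacks support.
4. Discard the remaining listed terms. If valid matches are numerous, keep curated terms, plant-only terms and their ancestors instead, and inspect that set for animal imports and plant omissions.

The scientist asks, "Will that definitely preserve every real function in our species?"

No. The comparison finds only conflicts that existing curation reveals, so a valid term with no plant annotation could still be lost. It does expose the documented functions you would erase. Run it on the widest plant collection you have, resolve the matches, and launch the pipeline.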